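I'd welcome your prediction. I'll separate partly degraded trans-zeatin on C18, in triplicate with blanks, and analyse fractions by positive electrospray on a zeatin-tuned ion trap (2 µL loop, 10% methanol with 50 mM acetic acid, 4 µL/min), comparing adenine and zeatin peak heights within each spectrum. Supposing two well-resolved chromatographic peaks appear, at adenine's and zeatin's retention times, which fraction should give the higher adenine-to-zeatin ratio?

On C18, the more polar adenine elutes before zeatin, and positive electrospray shows them at m/z 136 and 220 respectively. Peak heights depend on response as well as amount, so a zeatin-tuned trap may under-read adenine. That bias acts in the same direction in both fractions, however, and would have to differ enormously between them to reverse the ranking of two well-resolved peaks. It would matter only if you converted the heights into molar proportions.

The earlier fraction, at adenine's retention time, should give by far the higher adenine-to-zeatin ratio, with a strong signal at m/z 136 and little at 220.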